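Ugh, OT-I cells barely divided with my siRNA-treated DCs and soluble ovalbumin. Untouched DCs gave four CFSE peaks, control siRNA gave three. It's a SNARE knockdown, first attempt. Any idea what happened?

My best bet is a real knockdown effect on top of a small cost from transfection, since control siRNA only lost you one division. One run can't yet tell you that it's specific to cross-presentation, though. I'd consider these, in order:

1. The SNARE is needed for antigen uptake or processing. Confirm protein loss by western at 48 to 72 hours, ideally 70% or more. Check uptake with fluorescent ovalbumin for 30 minutes against an ice control, since less antigen going in would give the same result.

2. The knockdown left fewer or weaker DCs. Losing a SNARE can impair survival and secretion. Recount live cells just before coculture, plate equal numbers, and stain for H-2Kb and CD86. If they look poor, use less siRNA or assay a day earlier.

3. The siRNA has an off-target effect. Test two independent sequences separately at the lowest effective dose, and believe the phenotype if both reproduce it.

The quickest way to narrow it down is to repeat with a SIINFEKL control. Pulse each DC group with 1 pM to 1 nM peptide for an hour and wash well. Keep the low doses, because saturating peptide hides weak DCs. Alongside, give ovalbumin at 30, 100 and 300 micrograms per ml for four to six hours, wash, and culture 10,000 DCs with 50,000 OT-I cells for three days. Include wells without antigen.

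Matching peptide curves with a poor ovalbumin response point to antigen handling, while a drop in both points to DC fitness or surface MHC I. Use one low-endotoxin ovalbumin batch throughout, and check it on fixed DCs, which will reveal contaminating free peptide.

If the knockdown cells stay unhealthy, read OT-I CD69 after overnight culture, which asks less of their survival. If the two siRNAs disagree, move to Cas9 knockout or rescue with an siRNA-resistant construct.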